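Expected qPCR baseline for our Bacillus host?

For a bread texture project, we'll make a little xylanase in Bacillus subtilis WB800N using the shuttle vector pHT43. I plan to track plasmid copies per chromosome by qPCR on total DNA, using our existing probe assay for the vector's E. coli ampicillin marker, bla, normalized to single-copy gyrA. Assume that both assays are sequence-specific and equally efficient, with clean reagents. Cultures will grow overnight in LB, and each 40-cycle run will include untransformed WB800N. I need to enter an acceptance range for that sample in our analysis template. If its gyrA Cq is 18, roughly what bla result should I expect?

An untransformed host gives no bla signal only if its chromosome lacks the target. Clean reagents exclude the ampicillin marker DNA that sometimes accompanies recombinant polymerases. Sequence specificity excludes the native Bacillus beta-lactamase genes. LB should contribute negligible amplifiable DNA to a cell pellet, and overnight growth reduces differences in copy number between chromosomal positions.

That leaves the strain itself. WB800N is a heavily engineered derivative of 168, with eight protease genes inactivated in successive steps and several resistance markers left behind. Such changes are commonly delivered on E. coli plasmids carrying bla. A clean double crossover discards the backbone, whereas a single crossover, or an insert containing vector sequence, retains it. The neomycin marker in this strain was itself placed into an earlier chloramphenicol marker, so the chromosome holds several layers of foreign DNA.

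Absence of bla from the listed genotype offers little reassurance. The E. coli gene provides no useful selection in Bacillus, so a retained copy could go unnoticed and unlisted. The stated facts do not prove retention, but this construction history provides repeated opportunities for it, and a specific probe would detect it faithfully.

With equal efficiencies, the bla to gyrA ratio is two raised to the power of the gyrA Cq minus the bla Cq. One resident copy therefore gives a bla Cq of 18, and two give 17. Such a signal would resemble heavy contamination in the control and add a constant offset to every transformant.

Expect a bla Cq near 18, and enter a provisional range of 17–19. This reflects the risk of a chromosomal bla copy left from strain construction, which is judged more likely than not but is unproven. Confirm the baseline on untransformed stock before locking the template, and subtract its measured bla/gyrA ratio from the plasmid copy estimates.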